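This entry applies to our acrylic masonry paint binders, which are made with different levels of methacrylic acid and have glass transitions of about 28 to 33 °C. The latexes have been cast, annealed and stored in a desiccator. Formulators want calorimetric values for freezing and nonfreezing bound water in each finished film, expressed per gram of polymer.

A cooling trace registers water as bound only if it has already entered the film, and entry into a dried latex takes days. Dosing water into the pan just before a run can leave the bound total a sixth to a half too low, with no freezing bound peak. Thermal cycling does not repair this.

1. Cut pieces of matching thickness and annealing history, since both can affect uptake. Record their dry masses.
2. **Immerse them in excess deionized water for seven days before loading any pan.** This step matters most because it lets water reach the interior. Room temperature is a reasonable choice.
3. Track companion pieces on the balance each day, because hydrophilic films may keep swelling beyond a week. If they never level off, report values for a fixed soak time.
4. Close each soaked piece in a hermetic pan to prevent evaporation. Subtract dry mass from loaded sample mass to get total water.
5. Run between −60 and 60 °C at 5 °C/min. Homogenize by heating, cooling and heating, then use the next cooling, because free and freezing bound water melt together.
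6. Integrate the free-water spike near −20 °C and the bound signal from about −40 to −50 °C. Include both parts if the latter splits, as it can with hydrophilic comonomers.
7. Divide each heat by the crystallization enthalpy to get mass. Name your value, since 334 J/g inflates bound water relative to the roughly 290 J/g released at −20 °C.
8. Calculate total bound as total minus free, and nonfreezing as total bound minus freezing bound. Normalize to dry polymer mass so that binders can be compared.
9. Confirm that bound water roughly follows weight gain, and soak longer before recording zero freezing bound water.

This timing has support from only a few related formulations. Check any shorter soak or long, hot hold against week-soaked pieces.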